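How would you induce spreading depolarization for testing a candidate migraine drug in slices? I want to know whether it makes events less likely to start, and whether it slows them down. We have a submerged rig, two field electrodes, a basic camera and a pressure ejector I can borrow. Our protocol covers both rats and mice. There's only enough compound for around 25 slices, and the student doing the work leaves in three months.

I'd use focal KCl puffs in mouse neocortical slices, since one preparation gives you both threshold and speed. Cut at 350 to 400 µm and perfuse at 3 to 4 mL/min and 32 °C. Place a 2 to 4 megohm pipette of 1 M KCl in layer 2/3, downstream of the recording sites.

At about 20 psi, start with 20 ms and double the duration every two minutes until a wave propagates. That duration is your threshold. Check droplet size in oil for each pipette.

Put both electrodes in layer 2/3, about 0.5 and 1.5 mm away, and record DC coupled. Image transmitted light at two frames per second with automatic exposure off, measuring speed beyond the puff's direct reach.

Spend three weeks practicing without compound, raising bath potassium to 5 to 8 mM if propagation is unreliable. Then compare drug and vehicle in matched slices, blinded, after 30 to 60 minutes of exposure. Two drug slices from each of ten mice at one concentration leaves five spare. Analyze by animal, count failures as above maximum threshold, and use 50 µM D-AP5 as a positive control.

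If puff thresholds remain erratic, raise bath potassium stepwise and score the concentration at onset, although multiple initiation sites make speed harder to measure.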